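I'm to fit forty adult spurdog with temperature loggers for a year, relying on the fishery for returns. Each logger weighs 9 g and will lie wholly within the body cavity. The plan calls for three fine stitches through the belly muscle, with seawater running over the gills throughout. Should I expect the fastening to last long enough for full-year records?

Fine strands, thin muscle and twelve months at sea make me think of fastenings that creep through flesh. That seems to need a persistent pull. A trailing pop-up tag supplies one, which is probably why spurdog can shed tags wired through muscle alone after six or seven months. For that job I would put the front wire through the cartilage at the base of the first dorsal spine.

But what would be pulling here? The logger is inside the shark, out of the flow, and nothing is towed from the stitches. They only have to hold the incision together until it heals, after which the body wall contains the logger.

So I expect the stitches to last as long as they are needed. I'll implant and close in the ordinary way.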